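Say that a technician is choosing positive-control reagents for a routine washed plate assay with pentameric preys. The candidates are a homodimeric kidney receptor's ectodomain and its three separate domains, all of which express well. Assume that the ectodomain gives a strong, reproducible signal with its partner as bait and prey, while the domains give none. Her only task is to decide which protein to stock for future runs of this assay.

**1. When could negatives like these mislead someone?**

They could mislead someone locating a binding site. A homodimeric receptor's isolated domain can fail on the plate yet bind with roughly intact affinity when immobilised for surface plasmon resonance.

**2. Does that affect her decision?**

No. She is drawing no conclusion about the site. Her control must work in this plate assay, and binding on a chip would not make a silent reagent useful there.

**3. What should she do?**

She should stock the intact ectodomain, without testing the domains further.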